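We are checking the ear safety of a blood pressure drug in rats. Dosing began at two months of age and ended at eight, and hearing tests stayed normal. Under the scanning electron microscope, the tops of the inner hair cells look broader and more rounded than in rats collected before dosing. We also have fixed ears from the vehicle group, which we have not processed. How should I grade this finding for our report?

Process the eight-month vehicle ears before assigning any grade. Your present comparison mixes six months of dosing with six months of growing older, and normal hearing does not show that a cell's surface has stayed the same. In FVB/NJ mice, healthy inner hair cell cuticular plates can widen and develop a little knob by about four months. That evidence comes from a single mouse colony and cannot be assumed to hold in rats, so your vehicle animals must answer the question.

Photograph both eight-month groups at the same cochlear location and tilt. With treatment hidden, measure apical area and note protrusions separately. Set the normal range from the vehicle rats, then report the fraction of cells outside it for each animal.

Reserve some ears from both groups for transmission EM of radial sections, because similar outlines can hide different interiors. If both groups have equally broad plates with continuous, dense material, the broadening gives no evidence of a drug effect. Gaps or displaced plates confined to dosed rats would support injury.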